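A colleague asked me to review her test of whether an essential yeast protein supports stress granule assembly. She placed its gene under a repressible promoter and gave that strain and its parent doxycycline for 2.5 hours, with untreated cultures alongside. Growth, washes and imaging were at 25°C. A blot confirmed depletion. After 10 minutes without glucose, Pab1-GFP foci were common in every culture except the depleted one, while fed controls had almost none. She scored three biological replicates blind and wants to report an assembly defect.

Her reading is sound. The step used to disable an essential protein deserves attention when it involves prolonged heat, because an hour at 37°C can suppress glucose-deprivation granules on its own. Her cells stayed at 25°C from growth through imaging, so that cause is absent. About 2.5 hours of doxycycline is compatible with granule formation, and her treated parent shows that the response survived the drug.

She should proceed with the ordinary analysis. For each strain, treatment and replicate, she subtracts the percentage of fed cells with foci from the percentage of starved cells with foci. She then tests whether doxycycline lowers this value more in the repressible strain than in the parent, using the independent cultures as the replicates. The figure should show the individual values beside the depletion blot.

There is no reason to shorten her pretreatment or add a temperature series. If the analysis bears out the images, she can report that depleting the protein impairs Pab1-GFP granule formation at 10 minutes of glucose withdrawal.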